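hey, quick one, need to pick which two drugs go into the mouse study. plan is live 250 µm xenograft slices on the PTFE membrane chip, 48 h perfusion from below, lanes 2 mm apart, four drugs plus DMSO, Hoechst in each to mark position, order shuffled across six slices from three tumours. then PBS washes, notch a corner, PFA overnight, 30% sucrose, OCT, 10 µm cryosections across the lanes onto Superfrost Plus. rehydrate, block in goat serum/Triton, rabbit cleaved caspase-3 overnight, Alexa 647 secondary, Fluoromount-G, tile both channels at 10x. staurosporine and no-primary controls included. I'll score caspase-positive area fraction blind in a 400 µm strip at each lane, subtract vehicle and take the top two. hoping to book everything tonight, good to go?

The ranking depends on placing each 400 µm strip over the tissue that actually received the drug. Staurosporine shows that apoptosis can be detected, and the no-primary control reveals secondary antibody background, but neither shows that every lane can still be located when the slides are imaged.

Cross-talk between lanes is one candidate for error, although 2 mm is generous spacing for a 250 µm slice, and shuffling prevents any drug from always having the same neighbour. Apoptosis from slicing and culture should be largely handled by vehicle subtraction. Cleaved caspase-3 will undervalue cytostatic drugs, but it is a reasonable readout if the aim is to select for killing.

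The position marker is more vulnerable. Hoechst binds DNA noncovalently, and PFA does not reliably lock it in place. Much of it should survive in the intact slice, where released dye readily rebinds nearby DNA. Once that tissue is a 10 µm section, however, rehydration, Triton, overnight antibody incubation and washes give the dye ample opportunity to escape or label neighbouring nuclei. The stripes could fade or spread, and the plan only photographs them after all these steps.

The notch gives orientation but cannot supply precise lane coordinates in each section. Known spacing helps, although shrinkage and cutting angle alter it, and a rough 10% error over 2 mm already equals half a strip width. Staurosporine could still produce an obvious band while weaker drugs are scored off centre, or located by their own caspase signal, which would make the ranking circular.

Book it, with one change: tile the Hoechst channel on the freshly cut sections before rehydration, then register those images to the final caspase images using the tissue outline and place the strips from that map. Complete loss of the marker is uncertain, but enough fading or spreading to compromise the ranking is a substantial risk, and the extra imaging costs little beside a mouse study.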